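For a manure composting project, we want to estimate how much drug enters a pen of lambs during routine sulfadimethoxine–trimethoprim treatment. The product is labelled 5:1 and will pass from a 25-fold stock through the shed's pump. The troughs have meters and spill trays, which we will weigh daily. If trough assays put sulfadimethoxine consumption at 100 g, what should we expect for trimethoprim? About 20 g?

Spillage is the usual objection to such estimates, but your trays let you subtract it. The weaker link is assuming that a mixture keeps its composition in transit. An ingredient that dissolves less readily can be held back, however accurately the water is counted.

For these drugs the gap can be very large, with trimethoprim at about 5% of target and sulfadimethoxine near 100%, even when the stock looks homogeneous. Precipitation is the likely explanation. Your lambs might consume nearer 1 g than 20 g, and you could credit composting with removing a drug that never reached the bedding.

Don't adopt 1 g either, since the loss depends on the product and system. Trimethoprim needs its own measurement at the troughs. Assay both drugs at several of them before each renewal and around 1, 4, 8 and 12 hours later, and sum concentration times volume drunk. Keep sampling after flushing, because trimethoprim can linger for three days or more.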